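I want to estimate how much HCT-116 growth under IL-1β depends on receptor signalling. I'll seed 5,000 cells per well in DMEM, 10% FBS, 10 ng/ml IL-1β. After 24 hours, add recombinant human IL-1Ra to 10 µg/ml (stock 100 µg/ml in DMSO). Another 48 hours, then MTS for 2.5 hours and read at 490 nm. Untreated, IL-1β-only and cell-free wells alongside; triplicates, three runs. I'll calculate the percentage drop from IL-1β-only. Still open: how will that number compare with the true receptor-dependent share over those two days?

The antagonist is the first candidate for an unintended effect, since it is present at a thousandfold excess. However, IL-1Ra occupies the receptor without signalling, large excesses are normally needed for blockade, and 10 µg/ml is only about 0.6 µM of a well-tolerated protein. It is unlikely to cause appreciable toxicity itself.

Its solvent matters much more. Going from 100 to 10 µg/ml is a tenfold dilution, leaving 10% DMSO in the wells, roughly twenty times the usual upper limit. Over 48 hours, that will disrupt membranes, arrest growth and kill many HCT-116 cells. Neat DMSO may also denature the IL-1Ra. None of the comparison wells contains solvent, so all this damage will be credited to receptor blockade.

The remaining components contribute little. Medium, serum and plastic are shared between conditions, and cell-free wells correct background MTS reduction. Signalling begun during the first 24 hours could persist and make blockade look weaker, but that effect is small beside the solvent injury.

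The calculated drop will therefore greatly overstate the receptor-dependent share, probably approaching complete loss of signal even if the true share is near zero. A matched DMSO control would expose the problem but leave too few healthy cells to measure it properly. Fresh IL-1Ra should instead be dissolved in PBS with carrier protein, with equal vehicle added to the other wells and an IL-1Ra-only group included.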